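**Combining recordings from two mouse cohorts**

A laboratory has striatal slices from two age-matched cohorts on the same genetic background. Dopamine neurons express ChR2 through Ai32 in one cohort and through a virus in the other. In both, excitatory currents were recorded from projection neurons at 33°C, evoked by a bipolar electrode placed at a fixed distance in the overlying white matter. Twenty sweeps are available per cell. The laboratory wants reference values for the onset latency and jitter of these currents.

Analyze both cohorts in the same way, and pool them if the ordinary quality checks agree. On every sweep, measure the interval from stimulus onset to current onset. Take each cell's mean as its latency and its standard deviation as its jitter. Use individual sweeps, since an averaged trace conceals variation, and plot the intervals in order to catch drift. Then report both measures with confidence intervals, allowing for cells that came from the same animal.

Expression route matters when light triggers the presynaptic spike. A reporter allele may supply less ChR2 than a virus, bringing axons to threshold later. With strong flashes, that can lengthen mean latency while jitter stays similarly low, so optical latencies are kept separate by route.

Here, however, an electrode fired the axons. ChR2 played no part in bringing them to threshold, and there is no reason to expect or subtract a reporter delay. Any difference between cohorts should prompt the usual examination of electrode placement, series resistance and slice health.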